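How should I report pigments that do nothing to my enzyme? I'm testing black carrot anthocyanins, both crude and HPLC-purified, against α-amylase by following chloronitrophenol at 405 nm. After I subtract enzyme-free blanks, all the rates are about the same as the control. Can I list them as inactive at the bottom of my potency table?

Subtracting blanks is standard, but it misses a problem: black carrot preparations, even purified ones, can inflate apparent chloronitrophenol release enough to conceal inhibition. Before ranking, measure rates by single-injection calorimetry. Inject enzyme to about 5 nM into 1 mM substrate at 37 °C, with and without 100 µM pigment. Inhibitors lower the initial power and lengthen the reaction, leaving total heat similar. Repeat at your optical assay's concentration, and if only calorimetry shows inhibition there, rank by calorimetry. Labs report mixed results, so check each of your preparations this way.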